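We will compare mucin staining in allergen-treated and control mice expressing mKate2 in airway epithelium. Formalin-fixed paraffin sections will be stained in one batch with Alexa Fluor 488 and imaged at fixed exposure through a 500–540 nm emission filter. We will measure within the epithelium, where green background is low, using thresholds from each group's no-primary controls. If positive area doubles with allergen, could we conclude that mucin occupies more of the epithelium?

Most reviewers would first suspect uneven staining or imaging, but a single batch and fixed exposure answer that.

I also considered the fluorophore already in the tissue, because a robust molecule may go on signalling after its cells have been fixed and embedded. Native mKate2 can do so, and beside Alexa Fluor 594 it would be expected to add false area to a Texas Red image.

To cause that error, its light must reach the measurement channel. Its emission peaks near 633 nm, far outside your filter's window, and Alexa Fluor 488 is a suitable partner where green background is low, as it is here. A doubling that is consistent across animals would therefore support the ordinary reading, that mucin covers more of the epithelium. I recommend the staining and analysis as proposed.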